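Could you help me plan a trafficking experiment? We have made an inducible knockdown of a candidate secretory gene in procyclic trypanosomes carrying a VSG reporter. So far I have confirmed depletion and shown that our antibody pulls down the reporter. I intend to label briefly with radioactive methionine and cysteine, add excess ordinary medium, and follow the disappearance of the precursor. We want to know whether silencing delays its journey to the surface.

Your comparison depends most on ending the pulse cleanly. Excess medium sometimes leaves cells like yours making labeled protein for as long as 30 minutes, which conceals precursor loss and can resemble a delay. The evidence is limited, so let your own cells decide.

1. Test silenced and control cultures with no drug and with cycloheximide at 10–100 µg/mL final. Collect cells and medium at 0, 5, 10, 20 and 30 minutes.
2. Sum the precursor and its shed fragment. Omit the drug if this sum holds steady without it. Otherwise, adopt the smallest dose that prevents the increase.
3. For the main experiment, label for 15 minutes at 10⁸ cells/mL. Add nine volumes of warm complete medium already containing any required drug, mix, and chill the first sample at once. Handle both cultures identically.
4. Follow three biological replicates for four hours. Fit the precursor fraction to exp(−kt), and compare half-times, ln(2)/k, with confidence intervals.
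5. Check late decay against a drug-free chase, in case stopping translation changes transport.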